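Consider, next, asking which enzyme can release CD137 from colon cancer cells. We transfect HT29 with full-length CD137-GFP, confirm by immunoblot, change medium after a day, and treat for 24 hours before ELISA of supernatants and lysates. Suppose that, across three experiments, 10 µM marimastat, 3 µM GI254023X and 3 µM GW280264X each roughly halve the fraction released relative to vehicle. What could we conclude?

I'll start with what the inhibitors share. Marimastat blocks metalloproteases broadly, GW280264X blocks ADAM10 and ADAM17, and GI254023X strongly prefers ADAM10. If ADAM17 contributed much, I'd expect the first two to outperform GI254023X, and they don't. Could 3 µM GI254023X also be blocking ADAM17? Some inhibition is possible, but it would have to match the dual inhibitor to reverse my reading, which is unlikely in cells at this dose.

I also wonder whether tagging and overexpression create a route that native CD137 doesn't use. They could shift the proportions released, but a tag on the cytoplasmic tail leaves the extracellular cleavage region intact, and the proteases are HT29's own. Since the question is which enzyme can release CD137, this limits extrapolation to natural expression without undermining the answer.

I'd conclude that ADAM10 is very likely the main metalloprotease releasing CD137 constitutively in these transfected cells, accounting for roughly half the measured release, with no evident additional ADAM17 contribution. The remainder could reflect incomplete inhibition or another route, such as vesicles, and these data don't assign it. ADAM10 knockdown or knockout would confirm the identification, while ADAM17 could still act after stimulation.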